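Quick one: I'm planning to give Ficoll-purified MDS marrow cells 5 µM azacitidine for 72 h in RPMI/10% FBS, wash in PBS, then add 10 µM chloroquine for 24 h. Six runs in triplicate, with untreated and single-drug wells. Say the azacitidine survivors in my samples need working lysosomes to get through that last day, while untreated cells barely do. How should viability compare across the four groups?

This kind of schedule comes from work on leukemia lines, which divide steadily and survive happily in serum alone, so I first wonder whether primary marrow cells have the properties it needs. Without cytokines, many will barely cycle, which limits azacitidine incorporation into DNA and hence demethylation. But azacitidine also enters RNA, which requires no division, and 5 µM is a plausible dose for stressing cells that way. Since you are supposing that the survivors depend on lysosomes, slow cycling limits what I could say about mechanism without changing the prediction.

Primary MDS cells also die spontaneously over four days. That would hide the effect if hardly any living cells remained for the final day, but I would expect a lower, patient-dependent baseline with enough cells left to compare.

Then I ask whether chloroquine can do its job after the wash. It accumulates in acidic compartments as a weak base, which needs neither proliferation nor the continued presence of azacitidine. With the cells back in fresh, normally buffered complete medium, 10 µM for 24 hours should impair lysosomes, although perhaps incompletely. Partial inhibition would shrink the extra killing without reversing it.

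I therefore expect untreated wells to have the highest viability, chloroquine alone to be about the same or slightly lower, azacitidine alone to be lower to the extent that it kills, and azacitidine followed by chloroquine to be clearly lowest. The sequence should fall below the product of the two single-drug surviving fractions. Purely as an illustration, if chloroquine leaves 95% of control and azacitidine leaves 65%, independent action predicts about 62%, and your sequential wells should come in under that.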